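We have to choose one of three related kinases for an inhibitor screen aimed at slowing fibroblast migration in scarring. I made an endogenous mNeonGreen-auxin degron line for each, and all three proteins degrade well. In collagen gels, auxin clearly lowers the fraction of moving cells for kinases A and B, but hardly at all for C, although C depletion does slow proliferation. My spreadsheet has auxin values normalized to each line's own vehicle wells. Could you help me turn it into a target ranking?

Hold the ranking until you know what each tag did before auxin arrived. Normalizing to vehicle hides that. If the fluorescent fusion has already disabled C for migration, your best target could come last. Its proliferation response is no reassurance, because proliferation may need less kinase activity.

Run the untagged parent and all three lines in collagen, with and without auxin, in at least three biological replicates. From the raw moving fractions, calculate tagging cost as 1 − vehicle/untreated parent and depletion effect as 1 − auxin/vehicle. Confirm that auxin leaves the parent alone.

Keep any line whose cost is near zero. If C starts well below the parent, mark it as unresolved and remake it with just a linker, a minimal degron and HA. Sort on transiently expressed fluorescent Cas9, genotype the clones and follow depletion by HA immunoblot. Tag size is a plausible cause but not a certain one, so test the new line against the parent too. If it also fails, move the tag or use CRISPR interference. Then rank the validated lines by depletion effect.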